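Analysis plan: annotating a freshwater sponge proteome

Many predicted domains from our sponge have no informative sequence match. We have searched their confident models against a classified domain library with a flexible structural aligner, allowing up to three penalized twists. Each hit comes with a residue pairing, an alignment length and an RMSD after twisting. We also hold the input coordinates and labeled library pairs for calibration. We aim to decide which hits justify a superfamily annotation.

We will retain each hit's N residue pairs, discard its fragment transformations, and recompute RMSD from one least-squares superposition of the original Cα coordinates, with outlier rejection off. The reported RMSD is less suitable because unrelated domains share short, similar fragments, and moving these separately makes false hits fit well too. Capping and penalizing twists does not prevent this.

Hits will be accepted when rigid RMSD − mN falls below a threshold, with both m and the threshold tuned on labeled pairs to reject the most unrelated pairs at 90% sensitivity.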